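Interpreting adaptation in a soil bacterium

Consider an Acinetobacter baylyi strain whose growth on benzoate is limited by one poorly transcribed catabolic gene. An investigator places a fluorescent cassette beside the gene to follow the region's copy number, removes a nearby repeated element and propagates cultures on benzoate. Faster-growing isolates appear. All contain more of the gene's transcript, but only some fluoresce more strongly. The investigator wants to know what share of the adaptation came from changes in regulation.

The marker is informative in only one direction. A rise supports amplification, whereas an unchanged signal leaves the catabolic gene's dosage unknown. Selection rewards the enzyme alone, so a duplicated segment can end in even a short gap between gene and marker. Removing a repeat makes duplication rarer without abolishing it. Because a particular substitution arises only about once in ten billion cell divisions, even uncommon duplications can compete when few substitutions help enough.

The investigator should therefore quantify the catabolic gene itself, allowing as little unselected growth as possible so that arrays do not collapse. In qPCR against a distant single-copy locus, with both efficiencies close to 100%:

ΔΔCt = (target Ct − reference Ct) in the isolate − (target Ct − reference Ct) in the ancestor

Copy number = 2^(−ΔΔCt)

Replicates of the ancestor establish the single-copy range. Amplification alone explains an isolate whose expression rises in proportion to its copies. Expression clearly beyond that suggests a regulatory change, which is sought by promoter sequencing and tested by reconstruction. Evidence on how often markers are excluded is narrow, so the proportion must be measured for each organism and locus.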